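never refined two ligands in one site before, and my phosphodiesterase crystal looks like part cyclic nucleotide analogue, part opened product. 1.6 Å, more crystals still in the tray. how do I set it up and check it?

Model both ligands as alternate conformers with occupancies summing to one, which is reasonable at 1.6 Å. Finish the protein and metals first, generate restraints for each ligand, and label the intact analogue altloc A and the product B so they don't clash. Put them in one constrained occupancy group in Phenix, or a complete group in Refmac, including any attacking water with A.

Refine from both 30:70 and 70:30. You want matching final occupancies, B factors like their neighbours', and cleaner difference density than either ligand gives alone. Check an omit map around the phosphate, and allow a total below one if both show negative density.

Then freeze spare crystals after a short soak in fresh analogue and after longer ageing without it. A shifting ratio is your best confirmation. If a peak remains beside the phosphorus, try taking B's pose from an aged crystal whose omit map shows only product, since product formed in place may sit differently from product soaked in.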